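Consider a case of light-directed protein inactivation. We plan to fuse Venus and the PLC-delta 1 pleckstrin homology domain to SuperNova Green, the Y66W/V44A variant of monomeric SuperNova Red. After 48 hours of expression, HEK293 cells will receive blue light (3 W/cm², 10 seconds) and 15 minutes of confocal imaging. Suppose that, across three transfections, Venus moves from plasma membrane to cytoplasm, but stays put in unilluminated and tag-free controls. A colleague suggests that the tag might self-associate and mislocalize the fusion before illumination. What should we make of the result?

We should read the result as light-directed inactivation of the pleckstrin homology domain by SuperNova Green. Self-association of the tag does not explain it.

Our colleague's concern is a reasonable one for photosensitizer tags in general, because KillerRed, the ancestor of this family, forms dimers that can disturb its fusion partners. SuperNova Red, however, was engineered to be monomeric. The two further changes are unlikely to reverse that: Y66W alters the chromophore itself, and V44A lies inside the barrel, away from the surfaces that mediate dimerization.

More directly, we can see where the fusion is before illumination. If self-association were mislocalizing it, we would expect puncta or cytoplasmic fluorescence from the start, and in unilluminated cells as well. Instead, it begins at the plasma membrane, where a functional domain bound to phosphatidylinositol 4,5-bisphosphate belongs, and it stays there without the blue pulse. Any association would have had 48 hours to develop, so it gives us no reason to expect a shift in the minutes after a 10-second exposure. The tag-free control shows that the light and imaging do not release the domain on their own, and the outcome repeats across three transfections.

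The movement therefore requires both the tag and the light, as we would expect if short-lived reactive oxygen species from SuperNova Green damage the adjoining domain, weaken its lipid binding and release the fusion into the cytoplasm.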